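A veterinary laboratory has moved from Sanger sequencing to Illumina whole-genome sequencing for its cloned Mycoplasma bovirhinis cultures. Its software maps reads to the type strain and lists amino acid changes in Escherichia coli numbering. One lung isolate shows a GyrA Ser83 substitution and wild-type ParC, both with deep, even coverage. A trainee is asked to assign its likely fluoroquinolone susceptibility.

Question 1: Does good coverage justify predicting higher susceptibility?

It does not. Field isolates often have an additional homolog, parC′, whose protein shares only about 76% identity with ParC. Its reads may go unmapped, just as its DNA escapes type-strain primers. A Ser80 change confined to that gene then disappears while ordinary parC looks flawless.

Question 2: How should the trainee reanalyze the reads?

The trainee should assemble them de novo and query the assembly with ParC using tblastn and genetic code 4. After setting aside GyrA hits, the trainee should remap to gyrA and every ParC homolog found, then inspect position 80 in each homolog separately. Gene-specific PCR can resolve a doubtful absence.

Question 3: What result decides the call?

Given this GyrA change, a Ser80 substitution in either homolog predicts low susceptibility. Higher susceptibility requires all ParC homologs present to be wild type. Other patterns need a measured minimum inhibitory concentration, which is also a sensible check on parC′ calls because the gene's role has not been functionally tested.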